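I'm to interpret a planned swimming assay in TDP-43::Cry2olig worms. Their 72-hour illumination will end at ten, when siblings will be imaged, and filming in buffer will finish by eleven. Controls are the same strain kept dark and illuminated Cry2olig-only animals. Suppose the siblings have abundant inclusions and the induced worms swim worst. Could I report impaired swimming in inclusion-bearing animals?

Most people would ask whether the fusion or the light alone explains it, but the two controls address that.

I'm also assuming that a state outlasts the moment it was observed. Slow change hides from a quick reading, much as initial rates miss enzyme whose assembly a chaperone has delayed. These inclusions can seem frozen after six hours in darkness, then dissolve around twelve. Other labs' findings are mixed, so a next-day assay would call for checking the lifetime.

To mislead me, though, clearance needs hours to proceed. Filming ends within one, comfortably inside the six-hour working window, and the siblings show what was present as it began.

I'll keep the schedule and, given that result, report impaired swimming while inclusions were present.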